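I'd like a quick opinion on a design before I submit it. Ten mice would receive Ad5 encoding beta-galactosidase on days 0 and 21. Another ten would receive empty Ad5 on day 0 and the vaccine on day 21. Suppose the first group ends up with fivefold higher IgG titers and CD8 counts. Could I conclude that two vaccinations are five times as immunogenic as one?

No. Earlier Ad5 usually blunts or abolishes both responses in mice, so your control will probably flatter the two-dose schedule. Add mice given buffer on day 0 and vaccine on day 21, plus a buffer-only baseline.

Labs' results vary, and antibodies occasionally increase, as binding antibodies to Friend virus antigens do, unexplained, in CB6F1 mice. So compare empty-first with buffer-first animals separately for IgG, CD8 cells and any protection readout. Base your claim on the two-dose response divided by the buffer-first, vaccinated group's response.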